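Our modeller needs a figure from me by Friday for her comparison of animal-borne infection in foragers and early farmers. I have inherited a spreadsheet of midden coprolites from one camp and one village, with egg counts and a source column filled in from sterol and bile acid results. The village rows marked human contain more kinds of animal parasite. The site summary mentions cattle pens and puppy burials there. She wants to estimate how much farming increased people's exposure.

Those puppy burials put dogs near the midden, so the apparent effect of farming could partly reflect their parasites. Even clearly human lipids can accompany abundant dog DNA.

Before supplying a figure, I need shotgun sequencing of every "human" specimen from both sites, however unremarkable. I will compare dog and human read counts, verify ancient damage, and judge them against blanks, sediment and known specimens. Dog-dominated rows leave the human totals as possibly canine, and rows without usable DNA stay unconfirmed. I will recalculate from confirmed rows, even if that means missing Friday.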